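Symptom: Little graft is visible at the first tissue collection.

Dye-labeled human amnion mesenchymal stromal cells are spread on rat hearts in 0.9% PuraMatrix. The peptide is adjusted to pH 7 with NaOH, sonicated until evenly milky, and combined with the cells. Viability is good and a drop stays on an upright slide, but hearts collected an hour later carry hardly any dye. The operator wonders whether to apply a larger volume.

The telling detail is the milky appearance after NaOH and sonication. Base drives this peptide into compact aggregates, which are suspected of killing cells. Breaking them up recovers viability without recovering a coat that survives the heartbeat, probably because assembly needs to finish in place. Such material can still cling to glass, so both bench checks give false reassurance. Extra volume does not address the cause.

Remedy: Remove the NaOH step. Dropping only the sonication would leave clumps and more dead cells.

1. Sonicate fresh, untreated 2.5% stock, solely to reduce viscosity.
2. Dilute 29 µL to 40 µL with concentrated sucrose so that this portion contains about 10% sucrose.
3. When the heart is accessible, gently add a million cells in 40 µL of Hanks' balanced salt solution and drip the mixture over the target. The salt starts gradual gelation at about 0.9% peptide.
4. Leave the pH at 4–5. These cells withstand it for an hour.

Verify the repair by checking cell death against saline at 10 and 60 minutes and repeating the one-hour retention check with the chest closed.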